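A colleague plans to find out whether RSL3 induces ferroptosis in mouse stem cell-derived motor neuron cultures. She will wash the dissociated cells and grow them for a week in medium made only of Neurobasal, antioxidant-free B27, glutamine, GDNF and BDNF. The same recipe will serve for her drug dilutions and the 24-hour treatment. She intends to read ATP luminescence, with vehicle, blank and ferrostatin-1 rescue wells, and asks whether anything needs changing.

The ingredient to look for in such a plan is β-mercaptoethanol. Many motor neuron media contain it, and it protects these cultures from RSL3 even with antioxidant-free B27, making sensitive cells look resistant. Labs differ in seeing this, so anyone using it should compare killing with and without it. Her recipe, however, contains none, either on the cells or in the dilutions. She has nothing to remove and no need for a second medium. Her ferrostatin-1 wells will test whether any death is ferroptotic. She should run the experiment as written.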